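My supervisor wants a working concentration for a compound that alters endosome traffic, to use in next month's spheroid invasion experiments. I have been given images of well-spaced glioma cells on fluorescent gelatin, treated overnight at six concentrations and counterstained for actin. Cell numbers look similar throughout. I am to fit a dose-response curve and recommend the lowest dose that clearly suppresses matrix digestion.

I need two curves. Secreted vesicles can deliver protease to gelatin well away from cells, and that digestion might fall steeply while digestion underneath barely moves. An under-cell or combined curve could hide this and mislead my choice of dose.

Using filled actin outlines, I will plot spots within them per degrading cell, and spots beyond them divided by cell-free area. The compound could also slow the cells and reduce their footprints, so I will track treated and untreated cells on identical gelatin. My recommendation will state which activity each dose suppresses.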